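A structural biologist whose protein leaves a sizing column where four subunits should emerge will naturally assume that it has four. But elution also depends on shape and on whether the assembly falls apart, so a protein with six can arrive at just that spot.

Someone blotting HeLa extracts for RUFY1 is similarly pleased to see bands at the sizes of its long and short forms. With one antibody, though, the lower band survives depletion of RUFY1, because another protein runs there. Each time, a stranger is accepted for turning up at the right address.

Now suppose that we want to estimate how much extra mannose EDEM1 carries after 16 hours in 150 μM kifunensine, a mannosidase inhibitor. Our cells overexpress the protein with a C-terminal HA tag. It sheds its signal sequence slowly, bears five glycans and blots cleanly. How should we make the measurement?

You might measure how far the band rises. But that is identification by address again, and a gel responds to added mass whatever it is made of. Our expected occupant has 0.8–3.2 kDa of extra mannose. Our possible stranger has kept 2–4 kDa of signal sequence, and would inflate the sugar estimate. Depletion won't expose it this time, because both are EDEM1.

So take the sugars away. After this treatment, EDEM1 stripped of N-glycans still lags behind its control, possibly through delayed cleavage, although that is unproven. Denature both lysates and run each with and without PNGase F, placing the digests together and confirming complete digestion. Your rough estimate of extra glycan is the original gap minus the gap that remains.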